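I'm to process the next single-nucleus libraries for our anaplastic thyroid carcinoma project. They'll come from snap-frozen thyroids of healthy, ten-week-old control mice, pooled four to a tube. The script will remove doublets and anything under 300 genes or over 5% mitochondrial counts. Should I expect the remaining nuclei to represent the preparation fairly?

That last cutoff rejects profiles before I learn what they are, which would skew the result if a real population routinely exceeded it. In necrotic tumors, one can: tissue dying in the body yields mitochondria-rich nuclei, including many malignant ones. For those samples I'd allow about 50% and let clustering and tissue staining decide.

But that requires substantial death in the tissue, and these are healthy glands. Nuclei have no mitochondria, so a high fraction here points to cytoplasmic carryover or poor preparation, which I want removed.

I expect clean libraries to lose a modest tail and retain their follicular, endothelial and stromal populations. I'll run the script as written, at 5%.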